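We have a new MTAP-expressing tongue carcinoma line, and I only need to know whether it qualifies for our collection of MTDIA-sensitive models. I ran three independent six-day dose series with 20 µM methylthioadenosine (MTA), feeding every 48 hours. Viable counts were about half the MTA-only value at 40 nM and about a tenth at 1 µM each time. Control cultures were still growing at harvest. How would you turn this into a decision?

Most people would fit the day-6 curve and classify the line from its IC50, and that is the right thing to do here.

A six-day endpoint causes trouble when it shows little or no effect. Some lines hold out at first, possibly by producing additional MTAP, so ruling one out takes roughly 12 days with supplemental MTA. Your cells already show deep, reproducible inhibition at low doses. No delay is hiding their sensitivity, and you do not need a longer experiment to admit them.

Within each run, express the treated counts as fractions of the mean MTA-only count. Fit a four-parameter logistic curve against log concentration, and read off the dose where the fitted fraction equals 0.5. Check that measured doses lie on both sides of it. Summarize the three absolute IC50s by their geometric mean and range.

Add the line to your collection, noting that the value was measured at six days with 20 µM MTA, because a different duration or supplement level could change the number.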